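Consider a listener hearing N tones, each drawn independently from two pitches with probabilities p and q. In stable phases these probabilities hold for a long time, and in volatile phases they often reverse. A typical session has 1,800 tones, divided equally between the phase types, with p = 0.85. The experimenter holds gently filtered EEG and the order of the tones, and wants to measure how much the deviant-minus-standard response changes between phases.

Admit a tone after only two identical predecessors, taking pitch changes as deviants and third tones of runs as standards in every phase. The reason follows from how runs form.

A change after at least k identical tones requires k of one pitch and then the other. Ignoring reversals, the expected count is therefore N(pᵏq + qᵏp). Here that means about 60 deviants per phase for the conventional k = 5, and 115 for k = 2.

An average of n trials with noise σ has variance σ²/n. The phase comparison adds or subtracts four such averages, so their variances sum and its standard error is 2σ/√n. The overall mismatch averages the two phases and has error σ/√n. Thus 60 trials can establish the mismatch firmly yet miss its smaller modulation, especially when residual drift inflates σ. Moving to 115 multiplies the error by √(60/115), or about 0.72.

This improves power provided shorter runs preserve most of the effect, so the derivation cannot prove two optimal. Prespecify two, compare its estimate and interval with those from five, and check the result with run lengths matched across phases.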